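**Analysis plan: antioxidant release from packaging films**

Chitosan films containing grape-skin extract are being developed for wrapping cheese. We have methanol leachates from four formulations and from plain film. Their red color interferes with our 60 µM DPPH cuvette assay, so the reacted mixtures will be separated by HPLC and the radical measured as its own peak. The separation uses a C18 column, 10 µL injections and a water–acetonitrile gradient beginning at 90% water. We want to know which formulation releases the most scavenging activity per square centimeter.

Moving to HPLC will probably require about forty times more DPPH. With so much water in the eluent, the run itself changes radical into reduced DPPH-H, and even a millimolar injection may leave no radical peak. At 60 µM, active and plain films could be indistinguishable.

1. We will leave acid out of the mobile phase, although it is customary for grape pigments, because it can generate extra peaks and blur the two DPPH forms. Leachate alone will be run to check for overlapping pigments.
2. Using the final gradient and 10 µL volume, we will run six solutions containing only DPPH in methanol, evenly spaced from 0.5 to 3 mM.
3. For each, the radical's 517 nm area will be divided by the 330 nm area of DPPH-H, the earlier peak without a 517 nm band.
4. We will adopt a concentration beyond the point where this quotient stops increasing, provided the detector remains linear. No films will be compared until this is settled. Leveling near 2 mM would justify 2.5 mM, but evidence for those figures is limited and losses vary. A new column, gradient or injection volume will require a new series.
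5. For 2.5 mM, one volume of leachate will react with five of 3 mM DPPH for 50 minutes, alongside a methanol control. Leachates will represent equal film area per volume and be concentrated or diluted alike to keep the surviving radical within calibration.
6. Formulations will be ranked by 100 × (control area − sample area)/control area at 517 nm. Absolute activity will be calculated from calibrated concentrations, because a fixed loss L from concentration C exaggerates this percentage by C/(C − L). We will estimate L from where the calibration line reaches zero area, as R² cannot reveal it.
7. Flavone will serve as a negative control, with neither its peak nor the radical's expected to change on mixing. Where resolution permits, we will verify inhibition with a less aqueous start.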